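A little residue stays in the pan when the polymer coat is burned off silver nanoparticles, and chemists weigh it as silver. Yet particles made with borohydride and precipitated with acetone can carry sodium borate, which outlasts both washing and heating. The balance counts it too.

Plant engineers can be similarly misled when adding fucose to sugar chains. They watch a probe stop binding as its target sugar is modified. But chains lacking that sugar also fail to bind, so the lost signal exaggerates success. In both fields, a measurement with two sources is named after one.

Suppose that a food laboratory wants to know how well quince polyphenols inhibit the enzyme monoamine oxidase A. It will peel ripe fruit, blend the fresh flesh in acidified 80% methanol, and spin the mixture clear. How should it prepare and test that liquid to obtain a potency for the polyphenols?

Lost enzyme activity, like residue weight or lost binding, does not reveal its source. The polyphenols are this experiment's silver, and protein could be its borate. Equally clear apple extracts retain thaumatin-like protein, probably because it is unusually stable and the fruit's water dilutes the methanol. That protein fraction itself inhibits the enzyme. Quince needs its own check, but its polyphenols could easily be overrated.

The laboratory should run extract from 20–35 mg of flesh on a Coomassie-stained protein gel, where apple shows a band near 33 kDa. Any protein should then be separated by size on a gel filtration column, under conditions that keep it folded. Test the original extract, protein and polyphenols separately, and quote polyphenol potency from fractions that show no protein band.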